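A marker that survives leaving its cell can give another cell a false identity. Human natural killer cells, for example, acquire the T cell protein CD3 while touching activated T cells. An analysis that discards everything bearing CD3 then throws away real natural killer cells and undercounts them.

In plant roots, some red fluorescent protein intended for an internal compartment stays free, for uncertain reasons, and moves next door. The receiving cells seem to express a gene that may be silent in them. In both cases, possession is mistaken for production.

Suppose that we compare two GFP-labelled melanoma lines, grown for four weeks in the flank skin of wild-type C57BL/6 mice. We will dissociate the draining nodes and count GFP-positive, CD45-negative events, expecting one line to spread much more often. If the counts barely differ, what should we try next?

These counts identify cells by a protein that has had weeks to relocate, and recipients of such a protein get classified with its makers. The melanoma corresponds to the T cell or expressing root cell, and resident node cells are the possible recipients. Since we select for the marker, the error would be an overcount, as in the root, and could conceal a real difference.

With tdTomato mammary tumours in immunocompetent mice, follicular dendritic cells accumulate reporter regardless of metastasis, and they are CD45-negative. For GFP melanoma this is a suspicion, which sections can settle. Collect nodes at matched primary tumour sizes, cut at least three separated levels, and stain for CD21/35 and IgD. Transferred GFP should trace CD21/35-bright networks within the IgD-outlined follicles. Exclude any such signal, along with puncta in macrophages, and compare the lines using only intact, nucleated, GFP-filled cells.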